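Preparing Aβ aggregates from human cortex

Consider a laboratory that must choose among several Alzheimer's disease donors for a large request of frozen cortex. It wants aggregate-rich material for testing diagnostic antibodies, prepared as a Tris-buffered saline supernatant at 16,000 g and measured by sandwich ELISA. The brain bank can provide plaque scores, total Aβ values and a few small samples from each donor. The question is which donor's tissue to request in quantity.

First measure each donor's samples in the very fraction and assay that the project will use, and let that signal determine the request. Total Aβ includes deposited material that never reaches the supernatant.

Mice show how far the two measures can diverge. At 18 months, tg-UppSwe brain contains much less total Aβ than tg-ArcSwe or tg-Swe brain. With 3D6 as both capture and detection antibody, it nevertheless gives the greatest aggregate signal after 16,000 g, and the smallest after 100,000 g. Such a reversal is not established in human tissue, where it is a possibility to check for.

Compare the donors as follows.

1. Take several pieces from the same cortical region of each donor. Include amyloid-free cortex as a blank.
2. Bead-homogenise at 1:5 tissue to Tris-buffered saline, and centrifuge for one hour at 16,000 g and 4 °C.
3. Mix and halve each supernatant. Centrifuge one portion at 100,000 g and hold the other cold in a matching tube.
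4. Assay dilution series of both with the project's antibody pair.
5. Rank the 16,000 g portions, regarding differences within the variation between pieces as ties.

The paired portions reveal how much signal sediments, though not where it originates. If the share is large, the extract should not be described as small oligomers. Mix it during dispensing as a precaution, avoid clarifying it again and always state the spin.

Plaque appearance offers no proven shortcut. The extra mouse signal could come from disrupted diffuse plaques or from large assemblies of the mutant peptide outside plaques, and the matter remains open.

Direct comparison is not certain to uncover a rich source. It identifies the best of the available samples under the conditions tested, and that may well be the one with the most total Aβ. Request the tissue that performs best at 16,000 g, and break ties by availability.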